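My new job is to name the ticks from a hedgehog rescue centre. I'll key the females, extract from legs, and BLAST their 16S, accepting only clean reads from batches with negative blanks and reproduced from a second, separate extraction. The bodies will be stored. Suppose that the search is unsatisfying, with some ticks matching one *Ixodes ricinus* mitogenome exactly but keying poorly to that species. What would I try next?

Most people would say contamination, but negative blanks and the same read from separate extractions would make that unlikely.

What bothers me more is that the whole molecular identification would hang on one entry. Agreement with a reference tells me that I have the same thing as its depositor, whatever that really was. If the entry is misnamed and the proper species is absent from the database, the search gives a confident answer with no visible competition.

Here I'd be tempted to overrule my keying, inflate the *I. ricinus* count, and lose a less familiar tick from the list. And I know that a flawless hit to a complete mitogenome can be wrong, since the 16S region of JN248424.2 matches *I. acuminatus* despite its *I. ricinus* label.

My next move, then, is to compare the reads with the other records called *I. ricinus*. One exact match among many distant ones would point to that record. I'll list the ticks found on hedgehogs in this region, note which have no 16S, and seek vouchers for those. With several independent sequences per species, cut to my amplicon, I'll build a bootstrapped maximum-likelihood tree and shelve any reference that lies outside its own group. Then I'll sequence COI, to consult a different set of records, and reexamine the bodies. Wherever the evidence still conflicts, the name stays provisional and I keep the specimen.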